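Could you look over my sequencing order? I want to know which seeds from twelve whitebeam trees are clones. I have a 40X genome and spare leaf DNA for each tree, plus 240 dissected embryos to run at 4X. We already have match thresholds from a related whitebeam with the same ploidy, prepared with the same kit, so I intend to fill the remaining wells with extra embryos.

Give those wells to the mothers. Prepare one to three separate libraries per tree alongside the embryos, also at 4X, and score them against her deep genotype. Certain genotypes match themselves poorly despite identical ploidy and chemistry, so an inherited threshold would label their clones outcrossed. Subsampled deep reads cannot reveal variation between libraries.

Plot the scores tree by tree before pooling. Trees that agree can share a fifth-percentile cutoff, while any low group needs its own. That estimate will be rough, so check those families by seed flow cytometry.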